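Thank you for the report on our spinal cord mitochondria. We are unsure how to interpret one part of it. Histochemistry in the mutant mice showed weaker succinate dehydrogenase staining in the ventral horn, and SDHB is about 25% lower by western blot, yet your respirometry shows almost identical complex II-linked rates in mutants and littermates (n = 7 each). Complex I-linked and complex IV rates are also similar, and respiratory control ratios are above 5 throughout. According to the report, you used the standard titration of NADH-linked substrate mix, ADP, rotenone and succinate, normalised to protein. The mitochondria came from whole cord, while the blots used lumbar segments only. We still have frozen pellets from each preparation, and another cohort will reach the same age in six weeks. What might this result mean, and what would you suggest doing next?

The likeliest explanation is that a local deficit was diluted out. The lumbar ventral horn supplies only a small share of whole-cord mitochondria, so our result does not contradict your findings. In addition, succinate respiration depends on transport and downstream complexes, so a 25% loss of SDHB may barely affect it. Isolation can also select against damaged mitochondria.

We will also check our substrate mix. In brain mitochondria, and possibly cord, α-ketoglutarate with malate can suppress succinate rates and hide a deficit despite rotenone and good coupling, probably by favouring oxaloacetate, which inhibits complex II.

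Start with the frozen pellets. Blot for SDHB and SDHA against a mitochondrial marker such as VDAC, and measure citrate synthase and malonate-sensitive complex II activity, preincubating with succinate to remove oxaloacetate. Normal SDHB and activity would point to dilution or selective recovery, whereas lower values would suggest a real defect masked during respiration. The pellets are no longer suitable for coupled respirometry.

Also reprobe your lumbar blots for mitochondrial markers and count motor neurons in adjacent sections. Fewer mitochondria or neurons could explain both your observations while leaving rates per milligram of mitochondrial protein unchanged.

For the next cohort, we suggest fresh homogenate or permeabilised tissue from the lumbar ventral horn, with dorsal horn for comparison, normalised to both wet weight and citrate synthase. Start the titration with 10 mM glutamate and 2 mM malate, omitting α-ketoglutarate, since glutamate removes oxaloacetate. Include a separate run with rotenone, 10 mM succinate and ADP, since malate can restrain complex II, followed by a malonate titration to reveal reduced reserve. Pilot the dissection on spare wild types beforehand.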